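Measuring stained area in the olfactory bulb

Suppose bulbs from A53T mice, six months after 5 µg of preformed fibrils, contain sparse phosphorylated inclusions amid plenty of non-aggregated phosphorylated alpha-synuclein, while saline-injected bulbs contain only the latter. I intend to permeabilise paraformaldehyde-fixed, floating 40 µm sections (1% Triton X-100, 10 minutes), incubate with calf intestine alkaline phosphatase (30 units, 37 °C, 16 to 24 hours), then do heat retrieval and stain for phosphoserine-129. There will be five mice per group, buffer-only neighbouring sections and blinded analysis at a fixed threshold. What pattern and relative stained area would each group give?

Incomplete digestion could mimic resistant aggregates, so enzyme supply and access need comparing with demand. A bulb section occupies roughly 0.2 µL. Even at 100 µM synuclein, it holds only about 20 pmol, with total phosphoprotein perhaps reaching a nanomole. Thirty units nominally process 30 µmol per minute. Even a hundred-thousandfold slowdown on fixed protein would leave enough capacity within minutes, and the released phosphate is too dilute to inhibit much, provided the buffer is phosphate-free.

Enzyme must diffuse only 20 µm from either face, taking roughly minutes to an hour or two in permeabilised tissue, against 16 to 24 hours allowed. Retrieval could uncover a few protected epitopes, but treated saline sections would reveal any such residue.

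Buffer-only sections should therefore show widespread staining and broadly similar areas in both groups, because sparse inclusions add little to the abundant normal pool. After phosphatase, saline bulbs should be nearly blank, while fibril-injected bulbs should retain scattered neuritic and cell-body inclusions. Their stained area should be a small fraction of that in buffer-only neighbours, but clearly above that in treated saline bulbs.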